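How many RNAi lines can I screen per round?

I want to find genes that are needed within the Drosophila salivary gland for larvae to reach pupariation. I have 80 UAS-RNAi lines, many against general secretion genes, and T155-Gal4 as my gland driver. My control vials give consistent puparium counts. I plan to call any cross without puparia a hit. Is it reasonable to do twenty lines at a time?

Twenty is fine if each batch has controls, but validate the driver first, or your hits may reflect knockdown elsewhere. T155 driving hid leaves no surviving larvae, and the same goes for AB1, C147 and 34B. Since glandless larvae can pupariate on soft food, this points to activity in some vital tissue.

I would switch to GawB-derived hsp70-Gal4, which expresses in the larval glands without any heat shock. Keep everything at 25°C, always below 30°C, to avoid inducing it in other organs. Use fresh paste of about equal parts dry yeast and water, and keep it damp.

First cross it to nuclear GFP and look for gland-only signal at every instar. Then drive hid together with GFP. You want animals that lose their glands and still pupariate, alongside controls with obvious glands. Passing this test is good evidence of specificity, although dispensable tissues could still express Gal4.

Also reconsider your readout. If losing the whole gland permits pupariation, a real gland defect may too. Score gland size and secretion as well as puparium numbers.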